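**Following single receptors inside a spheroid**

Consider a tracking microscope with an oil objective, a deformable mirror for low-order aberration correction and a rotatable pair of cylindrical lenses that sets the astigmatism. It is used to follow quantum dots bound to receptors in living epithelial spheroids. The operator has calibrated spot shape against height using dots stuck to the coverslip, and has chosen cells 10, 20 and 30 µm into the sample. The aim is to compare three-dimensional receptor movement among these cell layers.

The lens pair should be set more strongly for each deeper layer. Index mismatch produces spherical aberration that grows with depth, and the higher orders left by the mirror suppress ellipticity, whichever component supplies the astigmatism. With one lens setting, axial steps shrink in deeper cells and can mimic confinement. Recalibrating leaves them noisy, because z error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z.

1. Take the coverslip curve of wx − wy against z as the target, and establish how lens rotation translates into astigmatism amplitude.
2. Simulate the point spread function at each depth d, preferably vectorially. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns and ni are the sample and oil indices, NA is the numerical aperture and ρ is normalized pupil radius. Keep NAρ below ns.
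3. Refocus the model and subtract only the modes the mirror corrects. The higher orders must remain, since they cause the loss.
4. Add trial amounts of astigmatism, fit the simulated spots with the tracking software and tabulate the amount that best restores the target curve.
5. At each cell, measure depth. With the lens pair at zero astigmatism, pre-correct spherical aberration and optimize the mirror.
6. Rotate the lenses to the tabulated setting. Check that an immobile dot elongates in perpendicular directions across focus and reports known stage steps, scaled for focal shift.
7. Record tracks, assign z from the matched curve and correct drift and focal shift.

Experience with this adjustment comes from fixed brain slices down to about 50 µm. Living cells are more strongly mismatched to oil, so the usable depth may be smaller and should be established with the stage-step check. Stronger astigmatism cannot rescue dots lost in background fluorescence.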